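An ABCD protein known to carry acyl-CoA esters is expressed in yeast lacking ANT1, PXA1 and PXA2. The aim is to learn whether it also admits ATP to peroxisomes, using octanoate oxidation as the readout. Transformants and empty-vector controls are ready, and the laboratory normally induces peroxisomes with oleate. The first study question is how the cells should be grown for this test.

Grow them overnight on 2% ethanol without fatty acids or Tween 80, using a promoter such as CTA1. Compare them with identically grown vector controls.

**Second, why abandon the standard inducer?**

Oleate yields oleoyl-CoA, which seems to compete with ATP and conceals ABCD2 and ABCD3 activity. This mechanism remains unproven, so check whether adding the transporter's preferred fatty acid reduces its gain.

**Third, will weaker induction spoil the assay?**

No. Ethanol-grown cells oxidize enough octanoate, and keeping competing substrates out matters more than inducing peroxisomes fully.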